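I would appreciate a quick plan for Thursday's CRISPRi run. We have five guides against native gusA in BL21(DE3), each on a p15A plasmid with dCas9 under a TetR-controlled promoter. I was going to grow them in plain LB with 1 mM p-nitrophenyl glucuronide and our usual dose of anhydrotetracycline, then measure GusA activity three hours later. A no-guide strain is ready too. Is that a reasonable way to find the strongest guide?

Yes, induce as planned. Induction confounds gusA assays when the inducer is a sugar, as with 0.2% arabinose for pBAD, which can suppress the target on its own. In that case you would start uninduced and rely on leaky dCas9. Anhydrotetracycline is not a carbon source, and your medium has no added sugar, so that concern does not apply.

Give every culture, including the no-guide strain, the same dose. Wash and permeabilize the cells, measure linear rates per OD600, and divide control activity by guide activity. Choose the guide with the highest ratio.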